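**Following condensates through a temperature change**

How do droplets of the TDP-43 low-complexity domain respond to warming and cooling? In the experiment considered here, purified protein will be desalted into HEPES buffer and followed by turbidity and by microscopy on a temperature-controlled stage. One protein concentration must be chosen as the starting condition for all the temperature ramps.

Choose the starting condition from images of several concentrations. A ramp meant to describe liquid droplets should begin with droplets that demonstrably fuse, and cloudiness does not establish that.

The reason for care comes from another preparation of this domain. When the His-tagged fragment is dissolved from lyophilized powder in 10 mM phosphate at nominal pH 6.0, going from 40 to 100 μM replaces large, fusing droplets with submicrometer ones that do not fuse. Going on to 200 μM makes the sample clearer. Someone who adds protein to improve that sample only uses up material. This pattern has not been established for protein desalted into HEPES, and the following series lets you look for it.

1. Select a starting temperature, and keep the salt concentration and desalting procedure fixed.
2. Identify by microscopy the lowest protein concentration that gives droplets there.
3. Make fresh samples by doubling upward from that value, as far as the stock permits.
4. Check each final pH with a microelectrode at the starting temperature, and match the samples. The pH of HEPES falls somewhat on warming, so also note its value at the ends of the intended ramp.
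5. Image each sample after the same interval from preparation. Record droplet size, fusion and turbidity together.
6. Where a sample looks clear or its droplets stay tiny, examine the next lower concentration before supplying more protein. If the lower one fuses better, favor it. If higher concentrations perform better, use them.

Scarce droplets can also be a matter of buffer. This domain forms very few at 70 μM in 20 mM MES at pH 5.5, for example, so a uniformly poor series is a reason to review the solution conditions.

Run the ramps on fresh samples at the concentration with the clearest fusion and easily measured droplets, taking images alongside the turbidity readings.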